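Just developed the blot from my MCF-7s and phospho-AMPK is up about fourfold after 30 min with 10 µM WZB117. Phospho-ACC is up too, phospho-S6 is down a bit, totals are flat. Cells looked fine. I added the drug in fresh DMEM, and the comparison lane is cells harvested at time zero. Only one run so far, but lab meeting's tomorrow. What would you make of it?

It looks like real AMPK activation. Higher phospho-ACC and lower phospho-S6 fit the energy stress expected from blocking glucose uptake. You can't yet attribute it to WZB117, though, because the time-zero cells had neither solvent nor a medium change, and shifts in temperature, pH or serum can move these markers within 30 minutes.

Show it tomorrow as one preliminary run, consistent with energy stress, with the vehicle control to come.

Then run three independent repeats with time zero and 30-minute vehicle and drug lanes, adding glucose-free medium as a positive control. Change the medium a few hours beforehand and spike the treatments in, then lyse quickly on ice, since slow harvesting activates AMPK. If the effect holds, check that 2DG uptake falls and BAY-876 reproduces it.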